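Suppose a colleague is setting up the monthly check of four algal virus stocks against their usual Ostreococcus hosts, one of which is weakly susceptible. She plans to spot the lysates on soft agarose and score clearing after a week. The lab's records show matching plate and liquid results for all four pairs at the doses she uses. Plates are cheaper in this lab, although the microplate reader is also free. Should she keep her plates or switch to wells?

Her plan is sound. The weakly susceptible host deserves a moment's thought, because such strains can clear in agarose without lysing in liquid. Had the formats been compared only on a highly susceptible isolation host, their agreement would say little about that strain. Here, however, the records cover every pair she is checking, including the weak one, at her working doses. One format is enough for a routine check on pairs known to agree. She should keep the cheaper plates and note the format and dose with her results.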